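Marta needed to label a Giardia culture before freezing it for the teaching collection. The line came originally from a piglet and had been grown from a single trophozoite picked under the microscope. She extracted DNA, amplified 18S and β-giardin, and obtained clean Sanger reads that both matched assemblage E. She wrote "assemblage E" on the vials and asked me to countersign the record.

Her label is right. Had this been faecal DNA, I would have hesitated, because an animal can carry several assemblages and both PCRs can favour the same one, often overlooking B. Zoonotic status would then stay undetermined until an assay able to reveal B had worked. Marta's culture, however, descends from one cell, so there is no mixture of assemblages for the primers to choose between. Two agreeing loci are enough to identify the line. I countersigned the record, and the vials can go into the freezer without further typing.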